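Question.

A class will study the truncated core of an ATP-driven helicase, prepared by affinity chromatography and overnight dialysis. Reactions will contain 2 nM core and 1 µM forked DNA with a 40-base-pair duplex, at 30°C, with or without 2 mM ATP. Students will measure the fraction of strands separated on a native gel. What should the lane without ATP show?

Model answer. An omission control can read high when another component smuggles in the missing item, as purified translation proteins do with a kinase deliberately left out of the mixture. Likewise, a helicase core can probably retain nucleotide through overnight dialysis and unwind DNA with none added.

For that to be visible, the carried fuel must be substantial relative to the DNA, as it can be when enzyme is in excess. Here DNA outnumbers enzyme 500-fold. Even several nucleotides per subunit would give roughly one per hundred duplexes, and opening each duplex consumes ATP. There is far too little to open an appreciable fraction.

The lane should therefore show essentially intact duplex. Run the assay with the protein as prepared, use that lane as the baseline, and attribute additional unwinding in the other lane to the added ATP.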